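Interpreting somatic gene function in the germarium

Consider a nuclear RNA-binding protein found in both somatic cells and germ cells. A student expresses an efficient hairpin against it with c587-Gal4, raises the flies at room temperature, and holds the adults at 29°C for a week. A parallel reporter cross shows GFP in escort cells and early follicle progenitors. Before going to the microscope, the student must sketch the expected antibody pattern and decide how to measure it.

The sketch should show protein loss in three populations: escort cells, early follicle cells and cap cells. On this schedule, cap cell staining may virtually disappear. Raising the flies at 18°C until adulthood should not be expected to preserve normal levels either. Germ cells stay bright, while retention in the terminal filament is an unverified presumption.

Copying the reporter would miss the cap cells, probably because silencing takes less Gal4 than visible fluorescence does. In addition, c587 is active in most larval somatic precursors, and adults may not replenish what was lost.

To measure the pattern, identify cap and escort cells using PZ1444 and anatomy. Subtract background, then divide each population's knockdown signal by its own signal in identically treated controls. Germ cells provide the internal reference, since using depleted cap cells would understate losses elsewhere. Confirm with a second hairpin and include unshifted females.

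Support for cap cell depletion is qualitative and narrow, and weak hairpins or stable proteins may behave differently. Wherever staining confirms it, cap cells remain a possible source of any phenotype.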